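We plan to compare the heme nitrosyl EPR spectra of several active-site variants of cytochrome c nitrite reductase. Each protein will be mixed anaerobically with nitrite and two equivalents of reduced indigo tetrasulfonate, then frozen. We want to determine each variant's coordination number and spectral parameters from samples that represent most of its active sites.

**Preparation.** Samples will receive an NO donor and an additional hour before freezing. In at least one variant, this gives two to three times the signal of a sample frozen after 30 minutes of reduction, bringing occupancy to about full. Its five-coordinate nitrosyl forms slowly, so reducing and freezing alone gives a usable spectrum but forfeits half or more of the intensity.

We will incubate 60 µM enzyme with 2 mM nitrite and 120 µM reduced dye, anaerobically at pH 7, for 30 minutes. We will then add the donor DEANO to 1.8 mM (30 equivalents) and wait 60 minutes.

**Quantitation.** Spectra will be recorded at 100 K at nonsaturating power. Double integrals will be converted to spin concentrations against 100 and 200 µM Cu-EDTA, then divided by active-site concentration to estimate each variant's occupancy.

**Interpretation.** Because the treatment may reduce the share of a minor six-coordinate form, species ratios will be reported as those of treated samples. The primary comparison will use donor-treated samples frozen at 90 minutes.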